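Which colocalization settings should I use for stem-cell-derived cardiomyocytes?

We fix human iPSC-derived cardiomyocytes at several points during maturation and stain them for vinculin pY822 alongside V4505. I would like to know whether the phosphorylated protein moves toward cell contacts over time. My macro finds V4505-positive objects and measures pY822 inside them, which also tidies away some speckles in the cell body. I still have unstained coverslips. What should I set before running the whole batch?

A "total" antibody shows only those molecules whose epitope it can reach, so real phospho-staining can fall outside its pattern. In fixed developing mouse heart, most pY822 forms cytoplasmic puncta that neither V4505 nor V9131 labels. A conformational change is the suspected cause, though it is unproven. Your macro may therefore be deleting the pool you want to follow.

Remove the V4505 gate first. Stain your spare coverslips for pY822 with alpha-actinin to identify myocytes and N-cadherin to locate contacts. Collect thin confocal planes that include the cell interiors, and set thresholds from negative controls. After background subtraction, record whole-cell phospho-intensity and calculate the mean at contacts divided by the mean in cytoplasm. A ratio that climbs with maturation indicates growing junctional enrichment.

The mouse pattern may not hold in human cultures, so test those speckles. They should vanish in Y822F cells, if you can obtain them. Loss after phosphatase and agreement with another phospho-antibody offer weaker support. If validated speckles remain V4505-negative, pixelwise ratios between the two channels cannot tell you the fraction phosphorylated.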